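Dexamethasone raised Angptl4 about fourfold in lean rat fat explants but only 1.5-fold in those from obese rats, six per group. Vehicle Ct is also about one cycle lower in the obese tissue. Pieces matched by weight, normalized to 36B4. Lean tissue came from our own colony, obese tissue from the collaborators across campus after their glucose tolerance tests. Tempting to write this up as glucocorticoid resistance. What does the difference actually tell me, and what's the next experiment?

It shows a smaller fold induction, but doesn't yet establish resistance. If 36B4 is steady, one cycle means about twice the baseline expression, so treated obese tissue reaches roughly 3 against the lean tissue's 4. Much of the gap is therefore baseline.

Obesity is also confounded with source and handling. Glucose tolerance tests involve fasting and stress, and both fatty acids and corticosterone induce Angptl4. My best bet is that the obese tissue arrived partly induced.

1. Reanalyze first. Check raw 36B4 Cts, plot all groups relative to lean vehicle, and test the group by treatment interaction on delta Ct, accounting for pairing within rats.
2. Repeat with about six lean and six obese rats from one colony, matching feeding, collection time and transport. Use untested animals, or wait a week after testing. Snap-freeze a piece at dissection.
3. Rest explants overnight in steroid-free medium, then give vehicle or 0.1 to 1,000 nM dexamethasone for 4 to 6 hours. Include Fkbp5, Tsc22d3 and a second reference gene.

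A rightward shift or lower maximum across targets would support resistance. Blunting of Angptl4 alone suggests gene-specific regulation, while a vanishing difference points to handling or source.

If matched obese animals are scarce, ask for the collaborators' lean controls after the same test, which is the cheapest informative comparison.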